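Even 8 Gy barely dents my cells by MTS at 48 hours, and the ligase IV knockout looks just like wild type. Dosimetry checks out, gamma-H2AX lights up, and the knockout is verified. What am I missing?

You're most likely missing the death because MTS at 48 hours can't see it. Radiation mainly stops cells from reproducing indefinitely. Doomed cells arrest or divide a few times, often growing larger and reducing more MTS per cell, so both lines can look healthy despite very different survival.

Switch to a clonogenic assay at 0, 1, 2, 4, 6 and 8 Gy, adding 0.5 Gy for the knockout. For wild type, start with about 200, 300, 500, 1,500, 5,000 and 15,000 cells per well in six-well plates, in triplicate. Seed the knockout at those numbers and at five to ten times more for irradiated wells. Let the cells attach, irradiate, and leave them for 10 to 14 days. Stain with crystal violet, count colonies of at least 50 cells, and normalize to each line's own plating efficiency. I'd expect clear separation by 2 Gy, and possibly no knockout colonies at the top doses.

If your cells won't form colonies, seed sparsely and count nuclei after six or seven days, keeping the controls subconfluent. Overgrown controls or a saturated signal may also be flattening your current results, which a cell number titration would reveal.

For a quick check, look at an 8 Gy well around day four. Large, flat or multinucleated cells would support this explanation.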